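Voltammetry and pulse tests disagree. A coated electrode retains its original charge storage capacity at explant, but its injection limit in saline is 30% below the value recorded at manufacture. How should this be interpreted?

Most likely the coating is still electroactive, but its charge has become harder to access quickly. Slow voltammetry gives the whole film seconds to respond, whereas a submillisecond pulse reaches only the readily accessible part. The loss may predate implantation: drying and ethylene oxide sterilisation can lower the injection limit of PEDOT/PVA-taurine hydrogels while storage capacity looks preserved. Other coatings and processes may differ, so if your baseline preceded sterilisation, pulse test a sibling before and after identical processing and full rehydration. A similar drop would point to processing. For loss after implantation, protein or tissue in the pores is the likeliest cause, followed by poorer contact with the underlying metal.

First confirm that the pulse width, interpulse bias, electrolyte, temperature, reference and access voltage subtraction match those used at manufacture, since differences there can account for 30%.

Then record impedance and voltage transients, clean gently with an enzymatic cleaner compatible with the coating, rinse and retest. Recovery points to fouling. A persistent deficit with raised high frequency impedance suggests contact loss or a more resistive film, so look for cracks and lifted edges by SEM, leaving that until last. Fixed tissue may resist cleaning, so test future explants before fixation.

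If the result is still unclear, compare against a sterilised, unimplanted sibling at scan rates from 50 mV/s to several V/s, where restricted access should show as a widening gap. Report retained storage capacity with reduced pulse performance, and treat the lower injection limit as the relevant one, allowing for a further reduction in vivo.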